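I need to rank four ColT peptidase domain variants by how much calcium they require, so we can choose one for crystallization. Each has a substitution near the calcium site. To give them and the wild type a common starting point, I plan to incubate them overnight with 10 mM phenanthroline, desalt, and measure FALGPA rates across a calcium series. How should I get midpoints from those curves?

Switch to 10 mM EDTA first, or you may have no rise to fit. After overnight phenanthroline, even wild type regains nothing from calcium, zinc or both. After EDTA it needs the two together, so desalt and include 10 µM ZnCl₂ throughout your calcium series. Fit each midpoint with a free lower plateau, because appreciable activity survives chelation and the climb is only a few fold. This behavior has not been consistent across labs, and variants may differ, so confirm each protein's recovery against its own mock given both metals before ranking them.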